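Can a search succeed and still miss its target? Screening Yersinia enterocolitica genomes against a virulence database can find several genes yet overlook ail in every carrier, probably because the reference version is too different. The other hits make the false absence convincing.

Similarly, searching DNA for two copies of a protein's preferred sequence finds well-spaced sites for protein pairs, but can miss tight ones, where one half prefers different bases. Both searches recognise only some versions of their target.

**Exercise**

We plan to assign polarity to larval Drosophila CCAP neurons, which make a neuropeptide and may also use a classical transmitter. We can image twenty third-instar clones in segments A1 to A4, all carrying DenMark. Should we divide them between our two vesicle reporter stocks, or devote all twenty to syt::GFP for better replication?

**Solution**

The second option entrusts two forms of output to one detector, and replication cannot recover a form it misses. Like the reference gene or search sequence, syt::GFP is probably selective, appearing to favour peptide-containing dense-core vesicles in these cells. Clear-vesicle synapses would then be the overlooked variant, so a mixed arbor could be labelled pure input. Bright puncta elsewhere offer no more assurance than hits on other genes.

Divide the clones between syt::GFP and nsyb::GFP, and immunostain both sets for peptide. DenMark plus nsyb::GFP without peptide suggests mixed input and output, even where syt::GFP is absent. Confirm such regions by serial-section immunogold electron microscopy, requiring clustered clear vesicles or a dense bar opposite a postsynaptic thickening.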